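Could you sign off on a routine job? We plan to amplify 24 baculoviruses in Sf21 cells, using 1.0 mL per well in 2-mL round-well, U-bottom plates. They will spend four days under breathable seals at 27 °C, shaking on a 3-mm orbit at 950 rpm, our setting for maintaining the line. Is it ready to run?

Your speed was chosen for cells as they are before a treatment that enlarges them. A particle's sinking rate rises with the square of its diameter, so mixing that suffices at the start can fail partway through. Infected Sf21 swell, and I suspect they could collect at the bottom, leaving uneven stocks that you would blame on the viruses.

Infected Sf9 need about 1,200 rpm in this plate and orbit, even when healthy Sf9 thrive at less. That figure isn't established for Sf21, so first try infected cultures at 1,000, 1,200 and 1,400 rpm. Once the cells are visibly swollen, stop the shaker and immediately sample the upper liquid, then resuspend and sample again. A higher second count indicates settling. Amplify at a speed that leaves no sediment, preserves viability and keeps the seal dry.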